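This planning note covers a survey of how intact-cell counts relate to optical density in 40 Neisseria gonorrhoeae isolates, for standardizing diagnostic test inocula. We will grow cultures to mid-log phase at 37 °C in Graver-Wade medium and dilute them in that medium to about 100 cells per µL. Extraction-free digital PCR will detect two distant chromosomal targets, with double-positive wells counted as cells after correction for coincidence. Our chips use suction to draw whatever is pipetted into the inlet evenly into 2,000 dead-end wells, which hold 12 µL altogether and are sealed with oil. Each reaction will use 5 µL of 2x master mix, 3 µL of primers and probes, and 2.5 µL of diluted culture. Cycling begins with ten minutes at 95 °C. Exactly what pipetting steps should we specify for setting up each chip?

My first instinct is to mix everything in a tube, load it and add oil. But a double-positive well represents a cell only if that cell stays whole until it reaches the well, so I need to consider what happens on the way.

Dilution in growth medium should be gentle, and lysis at 95 °C comes after sealing. Crowding is modest: 2.5 µL × 100 cells per µL gives 250 cells, and 250/2,000 is 0.125 per well, which the coincidence correction can handle.

That leaves the time spent in master mix. Gonococci autolyse readily, and PCR mixes are usually mildly alkaline and may contain detergent. A cell bursting in the tube could scatter its targets into separate wells and be missed, or release several chromosome copies that count separately if unbroken. Since autolysis varies among strains, this could masquerade as isolate differences in cells per unit of optical density. A DNA standard or a hardy reference strain could look perfect throughout.

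Mixing quickly would shorten the exposure, but can I avoid it? These chips distribute whatever enters evenly, and dead-end wells have no outlet through which cells could wash away. I can therefore partition the culture first and add reagents afterward, when lysis no longer separates the targets. The volume fits, since 2.5 + 5 + 3 = 10.5 µL, below the 12 µL capacity.

I would specify sequential loading. Premix 5 µL of master mix with 3 µL of primers and probes. Pipette 2.5 µL of freshly diluted, gently mixed culture into the inlet under suction. Just as the inlet empties, add the reagent premix with a fresh tip, without admitting air. Follow with oil to seal, then cycle promptly.

I am fairly confident this protects the count, though lysis in this particular mix is only a risk. Before the survey, I would compare both loading orders on a few isolates, expecting equal or fewer single-positive wells when cells go first.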